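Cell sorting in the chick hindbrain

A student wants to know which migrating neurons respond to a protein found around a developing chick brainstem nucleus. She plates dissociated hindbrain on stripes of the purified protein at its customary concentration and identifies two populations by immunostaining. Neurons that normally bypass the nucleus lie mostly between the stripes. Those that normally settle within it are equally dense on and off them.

Such patterns can arise when a coating is strong enough to repel one population but too weak to halt another. Before declaring the settling neurons unresponsive, test at least five times the customary concentration alongside the original, with matched control stripes for each. Score each population's densities separately as D_on/(D_on + D_off). A rise above 0.5, with controls near 0.5, reveals accumulation, and live imaging can establish whether it reflects arrest. Evidence across cues is limited, and stopping need not always take more protein, so the titration must decide.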